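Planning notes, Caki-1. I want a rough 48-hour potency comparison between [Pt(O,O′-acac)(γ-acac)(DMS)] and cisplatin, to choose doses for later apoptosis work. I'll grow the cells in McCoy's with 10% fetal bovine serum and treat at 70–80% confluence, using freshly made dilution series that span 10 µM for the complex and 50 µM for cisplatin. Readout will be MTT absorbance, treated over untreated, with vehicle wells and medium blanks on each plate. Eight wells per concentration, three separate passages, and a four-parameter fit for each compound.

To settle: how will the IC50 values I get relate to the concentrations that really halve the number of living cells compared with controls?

Living cells reduce MTT to formazan, so blank-corrected absorbance is roughly the number of living cells multiplied by their average reducing activity. Much of that reduction depends on NAD(P)H and happens outside mitochondria. Treated over untreated signal captures both cell loss and slowed proliferation, as a live-cell count would.

Could the complex suppress mitochondrial enzymes and make surviving cells look absent? To mislead my dose choice, it would have to cut reduction per cell severely while leaving those cells alive and as numerous as controls for two days. That sort of gap is most plausible in the first few hours. By 48 hours, cells with serious mitochondrial damage will generally have stopped dividing or died, so signal and number should fall together. A modest change would do little: if survivors made 20% less formazan, the apparent midpoint would fall at about 63% of control cell number. With a Hill slope of 1–2, that lowers the IC50 by roughly 25–40%, within one twofold dilution step.

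My IC50 values should therefore be reasonable estimates of the concentrations that halve living cell number relative to controls, probably within about twofold, and good enough to show a severalfold potency difference. I'll fit each passage separately, report the geometric mean and range as 48-hour MTT IC50 values, and take about half, one and two times each value into the apoptosis experiments.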